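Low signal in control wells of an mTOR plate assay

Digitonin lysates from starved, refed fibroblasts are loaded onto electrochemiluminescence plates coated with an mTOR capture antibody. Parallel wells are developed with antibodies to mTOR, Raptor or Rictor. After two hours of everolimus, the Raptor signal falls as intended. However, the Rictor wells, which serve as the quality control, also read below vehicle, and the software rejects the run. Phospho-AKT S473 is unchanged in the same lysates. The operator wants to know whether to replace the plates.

Remove Rictor from the acceptance criteria and judge capture by the mTOR wells. Brief everolimus exposure can reduce the Rictor recovered with mTOR even when phospho-AKT is preserved, so the software may be rejecting a real effect. A capture plate measures associations that withstand lysis and washing, and these need not follow kinase output.

If mTOR capture is sound, keep the plates and reanalyze. Divide each partner signal by captured mTOR, then express the treated ratio as a fraction of the vehicle ratio. Estimate the decrease from about four or more matched biological replicates.

Next, run an mTOR immunoprecipitate on a denaturing blot, because a masked epitope can mimic partner loss in a native assay. Include starved cells to see whether the drug simply prevents a rise on refeeding. An ATP-competitive inhibitor at its lowest effective dose is a useful comparator, since it can lower phospho-AKT while largely preserving both partners.

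Record a confirmed decrease as reduced recoverable association, without inferring disassembly inside cells. Evidence across cell lines and detergents is thin, so revalidate when either changes.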